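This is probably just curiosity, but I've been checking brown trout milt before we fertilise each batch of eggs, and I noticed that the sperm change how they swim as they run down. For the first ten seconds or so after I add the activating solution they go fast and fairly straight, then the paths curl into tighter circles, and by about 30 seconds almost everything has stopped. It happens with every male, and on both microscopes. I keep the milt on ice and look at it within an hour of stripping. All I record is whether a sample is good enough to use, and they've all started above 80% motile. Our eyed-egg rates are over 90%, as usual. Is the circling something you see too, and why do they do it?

Yes, that circling is normal and well documented in trout and other salmonids. A fast, fairly straight start, tightening circles and a stop at around 30 seconds is just what healthy brown trout milt does.

The curling is mainly down to calcium. In the milt, high potassium keeps the sperm still. Diluting it removes that brake, and the signalling that starts the tail also brings a rise in calcium inside the cell. Calcium makes the tail beat asymmetrically, bending further to one side than the other, so the path curves, rather like a boat rowed harder on one side. Meanwhile the sperm are using ATP much faster than they can replace it, so the beat slows and the wave fades along the tail until they stop. You see the circles particularly clearly on a slide because sperm tend to swim along the glass, which keeps them in focus.

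Whether the circling is useful to them is less certain. It may help keep sperm near the egg's micropyle, but it could simply be part of running down. Ovarian fluid generally keeps them swimming longer and often straighter, so if you're curious, try adding a little to your activating solution and comparing the two.

With over 80% motile and over 90% eyed eggs, there's nothing to change or add to your records. Just keep scoring in the first five to ten seconds, since a late look can make a good male seem poor.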